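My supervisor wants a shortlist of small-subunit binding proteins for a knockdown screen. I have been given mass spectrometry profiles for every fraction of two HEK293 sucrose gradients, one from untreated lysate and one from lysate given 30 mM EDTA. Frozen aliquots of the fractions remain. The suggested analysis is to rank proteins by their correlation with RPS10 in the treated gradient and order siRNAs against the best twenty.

The whole order depends on whether my reference profile represents the small subunit. After this treatment it probably does not, because RPS10 appears to detach more or less completely and stay near the top. Correlating against it would favor ordinary soluble proteins. RPLP0 would be a poor large-subunit reference too, since a portion separates from 28S rRNA.

Before ranking anything, I will extract RNA from the aliquots, measure 18S and 28S across each gradient, and check for intact rRNA and collapsed polysomes and 80S after treatment. Then I will rank candidates against the treated 18S profile and require that they also sediment with ribosomes in the untreated sample.

Plotting RPS10 over 18S will show whether it detached here, which matters because the evidence for its loss is slim. I cannot assume other small-subunit proteins stayed on, so each needs the same check before serving as a reference.

Candidates that move from ribosomes to the top will go on an unresolved list. EDTA could have removed them from a subunit they really bind.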